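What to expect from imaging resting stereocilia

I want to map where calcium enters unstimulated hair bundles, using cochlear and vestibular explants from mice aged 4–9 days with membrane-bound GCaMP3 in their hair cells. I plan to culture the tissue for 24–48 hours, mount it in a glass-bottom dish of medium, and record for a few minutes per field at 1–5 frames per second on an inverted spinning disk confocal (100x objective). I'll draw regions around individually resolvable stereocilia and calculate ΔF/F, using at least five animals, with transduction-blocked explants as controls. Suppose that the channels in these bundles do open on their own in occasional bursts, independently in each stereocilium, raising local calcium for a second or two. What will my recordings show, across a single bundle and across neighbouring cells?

The stereocilia in a bundle are linked and move largely as a unit, so the timing of their signals tells you a lot about the cause. This matters because fluid drifting in the dish could deflect bundles and open transduction channels, and your blocker would remove those evoked signals along with the spontaneous ones.

However, flow acts over distances much larger than a stereocilium. A deflection strong enough to matter would tend to brighten many stereocilia together, often in neighbouring cells with similar orientation, and it could not readily pick out one while sparing the next. A settled, unperfused dish also has little flow at the tissue surface. Stray movement is therefore a poor explanation for the isolated events you expect, and your recordings already have the resolution to recognise a shared disturbance.

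Within a bundle, you should see scattered flashes, with one stereocilium brightening for a second or two while its neighbours stay near baseline, then another lighting up at an unrelated time. Signals should be strongest near the tips of the shorter rows, where the channels sit at the lower ends of the tip links, and may spread down the shaft. The ΔF/F traces will show irregular peaks of varying size, with overlaps at about the chance rate, apart from some optical spillover between adjacent regions. Each event will span roughly five to ten frames at 5 frames per second, but only one or two at the slowest rate, so favour the faster setting.

Neighbouring cells should each flicker on their own schedule, with no common onset or travelling wave, and some may stay quiet throughout a recording. In blocked explants the flashes should largely disappear, identifying the transduction channels as the route of entry.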